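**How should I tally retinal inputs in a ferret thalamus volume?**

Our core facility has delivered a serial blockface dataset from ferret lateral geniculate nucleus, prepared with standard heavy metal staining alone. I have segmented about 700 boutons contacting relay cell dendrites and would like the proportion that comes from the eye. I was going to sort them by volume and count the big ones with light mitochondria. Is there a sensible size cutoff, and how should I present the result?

**Best answer**

Skip the cutoff, which would discard small retinal boutons while keeping the main impostors. Inhibitory interneurons make vesicle-filled dendritic terminals, called F2 boutons, that overlap retinal boutons in volume and can have pale or ambiguous mitochondria. Their flattened vesicles and symmetric synapses may be unresolvable in blockface images, so your tally could be inflated. Steps 2 and 3 matter most.

1. Score mitochondria across consecutive sections as pale, dark, ambiguous or absent. Keep boutons lacking them in the total, and look at the mitochondria in their parent axons.
2. Inspect the whole surface of every pale or ambiguous bouton. If it receives a synapse as well as making one, call it F2.
3. Follow the remaining candidates toward their parents. A dendrite with presynaptic sites indicates an interneuron, while an axon with consistently pale mitochondria supports retinal origin. Leave truncated or unclear cases unresolved.
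4. With N total boutons, R passing candidates and U unresolved candidates, report a putative retinal fraction of R/N to (R+U)/N. That range covers classification uncertainty only. Say how many pale boutons were F2.
5. Break the result down by branch order and dendrite type. Expect the greatest risk around triads, where a retinal bouton contacts both a relay dendrite and an F2 bouton that contacts the same dendrite.
6. Revisit those triads. If one "retinal" bouton synapses onto another, the recipient is probably F2.

The evidence for this resemblance is thin, comes from mouse and is mixed across labs, so it may not hold in your ferret. Check by scoring the mitochondria of confirmed interneuron terminals blind, and do not borrow a correction factor.

If you must present the count before screening, write: "Of N boutons, P contained pale mitochondria; these putative retinal boutons may include interneuron dendritic terminals."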